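A hasty reader sees a normal parC sequence from the cattle bacterium Mycoplasma bovirhinis and predicts susceptibility to fluoroquinolone antibiotics. However, many isolates carry a second, divergent version of this gene that reference primers miss. The mutation associated with low susceptibility often sits only there.

Similarly, the gel signal erased by RNase H is often taken as the total of R-loops, structures where RNA displaces a DNA strand. Some with a folded displaced strand withstand the enzyme, probably because the fold is very stable. Both tests mistake the forms they recognise for everything present.

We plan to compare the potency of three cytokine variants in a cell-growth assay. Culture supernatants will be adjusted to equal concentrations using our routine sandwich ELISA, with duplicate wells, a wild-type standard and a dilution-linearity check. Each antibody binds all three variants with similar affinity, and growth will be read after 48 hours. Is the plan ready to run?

Look at the step where several forms share one scale. Any form that is harder to recognise will be undercounted.

| Case | Detector | Familiar form | Form at risk |
|---|---|---|---|
| Bacterium | Primers | Reference gene | Divergent copy |
| R-loops | Digestion | Ordinary loop | Folded loop |
| Cytokine | Antibody pair | Wild type | Any variant |

An underread variant would be overdosed and seem unusually potent, while an overread one would seem weak. Unlike a missed gene, which needs new primers, a variant that gives some signal can usually be recalibrated.

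The plan is not ready. Single-antibody affinities do not test binding to captured protein, and a sandwich can err about fourfold, possibly because capture changes a distant epitope. A constant error passes the linearity check. Before dosing cells:

- Purify each variant from the same host and process, and quantify it by A280.
- Run all dilution series on one plate in culture medium.
- Check recovery at about five levels over several days.
- Set each variant's dose from its own curve.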